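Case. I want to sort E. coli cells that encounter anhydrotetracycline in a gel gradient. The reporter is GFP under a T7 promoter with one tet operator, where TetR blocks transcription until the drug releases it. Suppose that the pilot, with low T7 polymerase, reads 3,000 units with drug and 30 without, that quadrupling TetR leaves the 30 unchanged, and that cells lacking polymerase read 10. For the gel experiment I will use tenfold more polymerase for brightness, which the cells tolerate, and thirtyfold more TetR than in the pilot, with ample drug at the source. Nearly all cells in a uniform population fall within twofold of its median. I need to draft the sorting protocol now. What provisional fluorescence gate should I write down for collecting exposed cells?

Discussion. The gate depends on where unexposed cells will sit after both changes. Subtracting the background of 10 leaves a pilot leak of 20 units and an induced signal of about 2,990.

If the leak came from operators being briefly vacant at equilibrium, quadrupling TetR should have cut it to about 5, giving a reading of 15. The reading stayed at 30, so repression has reached a floor, and thirtyfold more TetR cannot be expected to lower it. Autofluorescence and host transcription do not explain that floor, because cells without polymerase read only 10. The likeliest explanation is that T7 polymerase sometimes transcribes despite bound repressor, or reads through from elsewhere. Either route should scale roughly with polymerase.

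Tenfold more polymerase therefore predicts an unexposed median of 10 plus 200, or 210, with nearly all cells between 105 and 420. A gate near 100, comfortable in the pilot, would collect almost every unexposed cell.

The induced median would be about 30,000 if expression stayed linear, but promoter loading or translation may saturate first. Tolerating the polymerase does not guarantee proportional brightness. With no gain at all, fully induced cells would span 1,500 to 6,000, so a gate placed midway on a log scale between 210 and 30,000, around 2,500, risks losing many of them.

Extra TetR also binds drug and must be titrated before the operator clears. Ample drug should overcome this near the source, but farther out the response may come later and the responding zone may narrow. This favours a gate close to the negative population, and it means that dim cells cannot be assumed never to have met the drug.

A threshold of 800 lies about twofold above the predicted upper edge of the negatives and twofold below the lower edge of unimproved positives. That separation is reasonably likely, although the linear scaling of the leak is an extrapolation.

The protocol should read: collect cells above 800 units at pilot instrument settings, confirming before collection that the final strain recovered from drug-free gel falls below this gate.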